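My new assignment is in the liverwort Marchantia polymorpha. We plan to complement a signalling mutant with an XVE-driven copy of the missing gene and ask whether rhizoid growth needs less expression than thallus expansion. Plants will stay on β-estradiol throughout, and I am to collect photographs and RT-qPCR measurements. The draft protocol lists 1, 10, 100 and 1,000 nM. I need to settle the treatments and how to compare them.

Both processes could already be restored at my lowest dose. In moss, ROP2 rescue unfolds below 1 nM, and a doubling can change the developmental state. Other lines need 1 µM for their maximum. In a liverwort, I should be ready for either and check.

I will use 0, 0.02, 0.2, 0.4, 0.9 and 1,000 nM, with wild type on solvent and on the top dose. Every plate gets scored for rhizoids and thallus area. I also want transcripts from the upper two treatments before I call anything saturated or unrescued.

Suppose the low plates look different but give equally weak RNA signals. Either expression is edging up beneath the assay's resolution, or it is unchanged and something else varies between plates. I favour the first, and independently poured replicates will show whether the phenotype follows dose.

Differences at the low end would send me to try finer intervals there. Extra expression or rescue at the top would send me to the 1–1,000 nM interval. I will revise the protocol and order the two processes by the dose that visibly restores each.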